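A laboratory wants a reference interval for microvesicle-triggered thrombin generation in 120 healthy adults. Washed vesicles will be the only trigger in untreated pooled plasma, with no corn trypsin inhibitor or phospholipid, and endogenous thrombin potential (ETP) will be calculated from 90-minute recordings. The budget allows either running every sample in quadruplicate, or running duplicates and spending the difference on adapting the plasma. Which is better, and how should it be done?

Model answer: A reference interval depends on its lowest values, yet this assay asks a small signal to overcome an opposing activity in the reagent itself. Wherever that happens, the smallest signals may be detectable without being measurable. Replication averages away random error, but cannot supply a part of the response that was never recorded.

Healthy people's vesicles are the small signal, and tissue factor pathway inhibitor (TFPI) in the pool opposes them. Most curves may rise above the blank but fail to come down in time. Four unfinished curves give no more ETP than two, and an interval built from the remaining donors would lose its lower end.

The money should therefore go on the plasma, whose TFPI must be blocked even when both additives are omitted. Collect it in citrate tubes with low contact activation, such as Sarstedt Monovette 0.106 M, so that it remains quiet without vesicles. On each assay day, give it 15 minutes at 37°C with inhibitory anti-human TFPI antibodies, using 100 µg/mL as the starting point for titration. Treat calibrator plasma identically. Accept the batch only if treated blanks are flat for 90 minutes and weak donors' curves finish.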